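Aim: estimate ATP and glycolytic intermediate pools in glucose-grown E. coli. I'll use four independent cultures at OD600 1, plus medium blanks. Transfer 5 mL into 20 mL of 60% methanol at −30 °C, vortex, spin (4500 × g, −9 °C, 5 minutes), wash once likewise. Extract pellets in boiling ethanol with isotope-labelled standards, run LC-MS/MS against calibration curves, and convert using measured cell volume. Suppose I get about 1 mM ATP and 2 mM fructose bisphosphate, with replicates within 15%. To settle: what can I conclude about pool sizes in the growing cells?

Your instrument measures metabolite remaining in the washed pellet relative to a standard added at extraction. Anything lost earlier is invisible, so small pools and large pools that leaked give the same signal.

For E. coli, cold shock and 60% methanol make the membrane permeable even to phosphorylated metabolites. Your cells spend over ten minutes in that mixture, and you discard two supernatants. Losing half or more is plausible, and a two-thirds loss would turn an ordinary 3 mM ATP pool into your 1 mM. Consistent leakage could easily give replicates within 15%, and medium blanks would not reveal it. Degradation in boiling ethanol is less worrying because the labelled standards share and largely correct that loss.

You can conclude that about 1 mM ATP and 2 mM fructose bisphosphate survived processing. The growing cells probably held more, possibly severalfold more, and even the ratio is uncertain because losses can differ by compound. Measure the quench and wash supernatants, and estimate the pools from directly extracted whole broth minus a matched culture filtrate, or by rapid filtration with immediate extraction.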